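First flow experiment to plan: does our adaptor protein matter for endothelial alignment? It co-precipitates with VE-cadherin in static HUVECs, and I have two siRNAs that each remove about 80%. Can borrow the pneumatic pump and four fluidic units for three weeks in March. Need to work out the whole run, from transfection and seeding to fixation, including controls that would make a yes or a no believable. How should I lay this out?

I'd run non-targeting siRNA, siRNA 1, siRNA 2 and mock transfection side by side on the four units, each with a matched static slide. Use week one for a pilot, week two for three independent runs, and week three for repeats, rescue or a second medium. Rotate conditions between units, and use different donors or lots if possible. Before March, confirm that knockdown lasts to 96 hours.

For flow, I'd use M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Your adaptor may act through VE-cadherin's partner VEGFR2, which can be needed for alignment in M199 yet dispensable in EBM-2 with 2% serum.

On day 0, transfect passage 2 to 5 HUVECs in six-well plates using your established conditions. On day 1, seed about 100,000 cells/cm² into fibronectin-coated 0.4 mm channel slides, keeping spare cells for a blot. Feed the channels at least daily, including static ones. On day 2, put tubing and medium in the incubator overnight to limit bubbles. On day 3, confirm confluence and switch all slides to flow medium four hours before shear. Calibrate the flow rate with all four units running, and ramp through 2 and 5 dyn/cm² for 30 minutes each, then hold 15 for 24 hours. Extend to 48 if pilot controls align poorly.

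Fix immediately in warm 4% paraformaldehyde for 10 minutes and stain for VE-cadherin, actin and nuclei. Image five to ten preset central fields, away from the ports. Score angle to flow, aspect ratio and density blind, treating each run as one replicate. Choose your main readout beforehand, such as the fraction within 30° of flow, where random is one third.

A believable yes is both siRNAs reducing alignment in intact monolayers of matched density, ideally rescued by an siRNA-resistant construct, so prepare that lentivirus now. Gaps in static slides would suggest a general junction defect.

A believable no needs well-aligned controls, knockdown confirmed in every run, and a detectable positive control, so replace mock with PECAM1 or Tie-2 siRNA once the pilot shows that mock and non-targeting cells match. Check a negative result in both M199 and EBM-2 at matched serum, shear and donor, using Tie-2 as the control since it is needed in both. Photograph at about 8 hours too, to catch a delay. The remaining 20% of protein could still suffice, which a CRISPR knockout would test.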